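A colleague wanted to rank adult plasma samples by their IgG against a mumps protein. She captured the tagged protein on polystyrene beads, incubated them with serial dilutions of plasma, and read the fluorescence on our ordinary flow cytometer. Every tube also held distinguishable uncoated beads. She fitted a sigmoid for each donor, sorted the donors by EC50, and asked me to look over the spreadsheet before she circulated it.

Before circulating this ranking, overlay the curves in raw fluorescence units. Plasma samples on beads can level off at heights that differ by orders of magnitude, and each EC50 only locates the halfway point of its own curve. A dim donor and a donor a hundred times brighter at every dilution would tie in your spreadsheet.

If the heights differ widely, subtract the uncoated-bead signal and rank by area under the curve, using an identical log-dilution range for everyone. Also calculate log(coated signal / uncoated signal) at about 1/100. That reading can be informative even where a curve is flat, because the height of the flat part varies between donors.

Check both rankings and your original one against an independent quantitative assay, using Spearman correlation and scatterplots. Support for this approach comes from a single assay format, so your cytometer needs its own check. Keep EC50 if the curves share a plateau and mainly shift sideways, and dilute further if the brightest samples pile up at one ceiling.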